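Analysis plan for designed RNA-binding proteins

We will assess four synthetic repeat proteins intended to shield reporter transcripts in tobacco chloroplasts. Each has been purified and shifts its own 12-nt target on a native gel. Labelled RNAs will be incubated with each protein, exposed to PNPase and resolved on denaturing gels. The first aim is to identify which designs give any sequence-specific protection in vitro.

The customary readout is a stall band from tailed RNA, but a tail can carry PNPase through a bound site and make a binder look inactive. Our primary substrates will therefore terminate 0–1 nt past each target. The endpoint will be full-length signal with protein and enzyme divided by signal with protein only, interpreted against BSA, dose and nonbinding RNA controls. Boundaries will be examined separately using Dis3 and tailed substrates. Because the tail effect is thinly documented and not seen by every laboratory, we will also check each design with PNPase on tailed RNA.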